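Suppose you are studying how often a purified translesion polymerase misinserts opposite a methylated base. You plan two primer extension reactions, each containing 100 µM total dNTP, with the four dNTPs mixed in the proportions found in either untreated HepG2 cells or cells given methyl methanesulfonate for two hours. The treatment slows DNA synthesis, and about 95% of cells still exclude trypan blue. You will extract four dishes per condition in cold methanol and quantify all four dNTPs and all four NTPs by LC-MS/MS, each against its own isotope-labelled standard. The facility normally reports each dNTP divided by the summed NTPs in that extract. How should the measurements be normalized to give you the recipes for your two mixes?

Both reactions will contain 100 µM total dNTP, so each recipe needs only the share contributed by each nucleotide. Any change in overall pool size is deliberately left out of this experiment.

Methyl methanesulfonate could lower ATP, which would inflate every value reported against summed NTPs. But all four dNTPs in an extract share that denominator, and it cancels when I divide each by their sum. Cell number and protein content would cancel in the same way. Slower DNA synthesis may let some dNTPs accumulate more than others. Results on this are mixed across labs, but any such shift is part of the difference I want to reproduce.

What would survive the arithmetic is an error affecting one nucleotide. The instrument counts ions of a chosen mass and fragment at a given retention time, and equal amounts need not give equal signals. Individual labelled standards, added with the methanol, take care of differences in recovery and ion suppression and allow calibrated molar amounts to be reported. Methylated nucleotides are heavier and should fall outside these channels. Dead cells are too few, and too leaky, to contribute much, while mitochondrial pools should be a small part of the total in a dividing line.

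ATP is harder to dismiss, because it has the same molecular formula as dGTP, yields the same phosphate fragments and is typically hundreds of times more abundant. If its peak tailed into dGTP, the labelled standard would not correct the excess, and a fall in ATP could look like a fall in dGTP. A facility measuring all eight compounds has probably dealt with this, and its existing chromatograms should show it.

I would therefore accept the usual report, divide each dNTP value by the sum of the four dNTP values for that dish, and average those fractions across the four dishes in each condition. Multiplying by 100 µM gives the recipes, so a mean fraction of 0.12 becomes 12 µM. My one check would be that dGTP is distinguished from ATP by clean separation or a guanine-specific fragment. I am very confident that no further normalization is needed.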